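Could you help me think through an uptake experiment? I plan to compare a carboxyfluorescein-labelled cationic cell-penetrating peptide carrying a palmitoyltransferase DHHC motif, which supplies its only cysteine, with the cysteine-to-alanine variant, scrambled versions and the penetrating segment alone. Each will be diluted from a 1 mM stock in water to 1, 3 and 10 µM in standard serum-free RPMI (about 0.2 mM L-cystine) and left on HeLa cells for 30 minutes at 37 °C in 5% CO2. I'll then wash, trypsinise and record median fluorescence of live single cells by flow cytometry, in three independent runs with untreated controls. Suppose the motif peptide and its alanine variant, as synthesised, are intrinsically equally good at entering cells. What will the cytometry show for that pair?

Let's imagine that the motif peptide comes out brighter although every control behaves, and work backwards. Only the cysteine peptide can form a disulfide dimer, which would carry twice the charge and could enter more readily. The alanine variant couldn't reveal that, so we need to ask how much dimer could form.

To shift the median appreciably, we would probably need a sizeable fraction dimerised, roughly a tenth or more. The stock is concentrated, but purified peptide in water is usually acidic from residual trifluoroacetate, so a fresh or frozen aliquot oxidises slowly. In RPMI the thiol becomes more reactive, but we have only 1 to 10 µM peptide against 200 µM cystine. With that 20- to 200-fold excess, its likeliest partner is cystine, giving a peptide-cysteine mixed disulfide. Dimer formation needs two scarce peptide molecules to meet, and should amount to a few percent at most in 30 minutes, as a rough estimate.

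Could the mixed disulfide itself mislead us? A fair share may form, but it adds only about 119 Da and essentially no net charge, and leaves one penetrating segment and one dye per molecule. We have little reason to expect much change in uptake or brightness.

So we should see about the same median fluorescence for the motif peptide and its alanine variant at each concentration, both rising with dose above the untreated cells. Diluting fresh or once-thawed stock just before use is enough, and the plan can stand.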